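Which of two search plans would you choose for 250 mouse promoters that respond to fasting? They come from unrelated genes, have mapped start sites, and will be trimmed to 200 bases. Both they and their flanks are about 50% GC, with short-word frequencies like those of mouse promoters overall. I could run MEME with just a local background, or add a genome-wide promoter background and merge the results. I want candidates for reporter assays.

Misplaced windows are the commonest concern, but your start sites are mapped.

A model trained on a sample's own surroundings can explain away real patterns that share an unusual bias with those surroundings. That is how AT-rich promoters lose homeodomain motifs during discovery: the local model expects many AT-rich words, whereas a genome-wide promoter model expects fewer and lets them stand out.

For the second search to rescue anything in this way, the two models must disagree about what is common. Yours hardly would. Your promoters and their flanks are typical in both GC content and short-word frequencies, so you'd be asking nearly the same question twice.

Go with the single local background. Build it from a few kilobases around the start sites, search your 200-base windows, and take the candidates through your normal validation to the reporter assays.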